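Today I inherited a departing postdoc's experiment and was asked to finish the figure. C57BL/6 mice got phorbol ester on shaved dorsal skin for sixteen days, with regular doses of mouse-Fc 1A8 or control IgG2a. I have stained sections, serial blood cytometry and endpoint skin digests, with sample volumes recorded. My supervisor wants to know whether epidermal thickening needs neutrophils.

Ordinarily I would show that neutrophils went away, confirm that nothing else was lost and compare thickness. But that only tests for losses, and this antibody can also boost monocytes in blood and skin. A surplus could cover for the neutrophils or shift thickness independently, so I couldn't trust either answer.

I need actual numbers, then, since deleting neutrophils inflates everyone else's percentage. I'll gate live CD45+ CD11b+ cells, ignore the blocked Ly6G stain, and count neutrophils alongside CD115+ blood monocytes and Ly6C-high skin monocytes. Each gets a treated-to-control ratio and interval, per microliter or per skin area.

If monocytes are clearly flat and neutrophils stayed low, I can finish. If monocytes climbed, I'll request a rat 1A8 cohort with its own inflamed isotype group before drawing conclusions. That cohort must show both steady monocytes and sustained depletion. Sixteen days in C57BL/6 may defeat the rat antibody, so I'll keep genetic neutropenia in reserve.

I shouldn't claim that extra monocytes alter thickening. That is unproven, and even the rise rests on little evidence, so our counts must guide me.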